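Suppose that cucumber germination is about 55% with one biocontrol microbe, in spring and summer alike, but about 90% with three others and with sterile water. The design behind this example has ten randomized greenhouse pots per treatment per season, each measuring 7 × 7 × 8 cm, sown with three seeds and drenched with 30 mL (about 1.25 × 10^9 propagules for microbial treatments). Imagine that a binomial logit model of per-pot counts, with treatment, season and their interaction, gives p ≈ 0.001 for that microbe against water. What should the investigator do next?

Let's put the counts up: about 33 of 60 seeds germinate with this microbe, against 54 of 60 with water. Seeds sharing a pot may fail together, but with only three per pot, modest clustering is unlikely to explain a 35-point gap seen in both seasons.

What else differs from water? We have matched the 30 mL drench, so wetting cancels. We also add roughly three million propagules per millilitre of pot, plus anything carried over from culture. Could that load consume enough oxygen, or add enough salts, to suppress germination? Three other microbes at the same count leave it at 90%, so a general loading effect is unlikely. Equal counts don't guarantee equal biomass or metabolites, but those differences would explain why this preparation harms germination without overturning the finding.

So we treat the inhibition as real at this dose, hold this microbe back from use at sowing, and continue with the other three. Next we run a dose series spanning the intended use rate, comparing washed live propagules, heat-killed propagules, cell-free filtrate, a medium or carrier blank, and water. We also recover failed seeds to distinguish rot from arrested germination. That tells us whether washing, a lower dose or later application could make it usable.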